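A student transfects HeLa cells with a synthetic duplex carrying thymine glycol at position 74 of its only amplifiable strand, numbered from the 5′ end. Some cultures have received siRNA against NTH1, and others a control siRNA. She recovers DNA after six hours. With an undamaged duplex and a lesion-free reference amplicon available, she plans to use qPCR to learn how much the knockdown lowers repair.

**1. Where should her test primer end, and why?**

It should end opposite position 73, with its penultimate A opposite 74. Stopping several bases short relies on a leaky block and makes unrepaired DNA appear several percent repaired. Reaching one base past the lesion strengthens discrimination to approximately five or six cycles. Evidence across sequences is lacking, so she should try ends opposite 75 through 72 on both pure templates, choosing the biggest gap with efficient undamaged amplification.

**2. Would a high-fidelity polymerase improve the measurement?**

No. Proofreading leaves a gap of only about one cycle, perhaps because the enzyme removes the primer's discriminating end. Wholly unrepaired DNA would then look about half repaired. She needs non-proofreading Taq.

**3. How does she turn Ct values into repair?**

She calculates test Ct minus reference Ct, then subtracts the same quantity for the undamaged control to obtain ΔΔCt. Assuming near-perfect doubling, f = 2^(−ΔΔCt). Corrected repair is (f − b)/(1 − b), with b measured on untreated damaged duplex. Knockdown should lower it. She should compare cultures of the same passage, since readings can shift between passages.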